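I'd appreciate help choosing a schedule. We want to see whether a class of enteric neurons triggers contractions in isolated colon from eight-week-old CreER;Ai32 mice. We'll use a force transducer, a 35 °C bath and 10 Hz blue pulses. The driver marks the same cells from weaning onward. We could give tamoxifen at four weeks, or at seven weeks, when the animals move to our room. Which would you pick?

Those schedules leave very different intervals between starting a protein's production and putting it to use. A genetic switch can flip quickly while its product approaches a working level much more slowly.

Your later injection gives channelrhodopsin just one week. If that is too little to fire the neurons, a flat force trace would wrongly suggest that they have no motor role. In one spinal dorsal horn line, induced Ai32 produces only subthreshold responses at a week and needs about three, probably because opsin is still being added. The gut may have a different timetable, so this needs checking.

Inject at four weeks, since time after recombination may determine whether light evokes spikes, and keep that interval for every animal. In a pilot, record from labelled neurons under the illumination you will use in the bath. Fluorescence alone won't settle it.

Test 0.1, 2 and 10 Hz from rest. Even constitutively expressing spinal populations differ between labs, for untested reasons, with some failing at 2 Hz and others following 10 Hz. Keep your 10 Hz trains only if your neurons reliably spike through them.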